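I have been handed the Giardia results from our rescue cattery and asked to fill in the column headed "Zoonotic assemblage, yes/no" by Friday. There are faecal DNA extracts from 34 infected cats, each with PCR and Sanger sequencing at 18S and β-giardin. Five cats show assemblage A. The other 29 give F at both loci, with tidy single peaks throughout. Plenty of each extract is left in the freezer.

The five get "yes", but I can't write "no" for the rest. A PCR can favour one assemblage in a mixture, and both these assays often miss B. A cat carrying F plus B could therefore give exactly these tidy, matching traces.

I'll run glutamate dehydrogenase (GDH) on every extract, checking with known DNA mixtures that our panel reveals both A and B alongside F. Reliable A or B at any locus means "yes". Only F across a successful panel means "none detected". Wherever GDH fails, an F cat stays "undetermined".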